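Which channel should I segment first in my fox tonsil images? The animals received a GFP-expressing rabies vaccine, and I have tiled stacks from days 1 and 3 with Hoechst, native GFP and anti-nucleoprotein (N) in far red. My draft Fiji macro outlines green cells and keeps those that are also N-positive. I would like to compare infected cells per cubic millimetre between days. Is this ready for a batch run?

Reverse the order before you run it, and remove GFP from the inclusion rule. Your macro will look fine on day 1, when the markers coincide. By day 3, N has built up and some intensely stained cells have no detectable GFP. You would discard those cells mainly from the later group, creating or enlarging a drop.

Have the macro search the far-red tiles for foci. Accept each nucleated cell whose cytoplasmic N passes a cutoff based on unvaccinated tissue and secondary-only controls. Then save its GFP intensity as an extra column. Add double-positive and N-only cells together and divide by all the tissue volume surveyed, including tiles without foci.

Inspect the N-only objects for cytoplasmic inclusions, flagging debris and purely phagosomal signal. List GFP-only objects separately and check for autofluorescence or incomplete antibody penetration.

There is no established correction factor, because the evidence is limited and qualitative. Calculate N-only / all N-positive cells for each fox to see what share your draft would have missed.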